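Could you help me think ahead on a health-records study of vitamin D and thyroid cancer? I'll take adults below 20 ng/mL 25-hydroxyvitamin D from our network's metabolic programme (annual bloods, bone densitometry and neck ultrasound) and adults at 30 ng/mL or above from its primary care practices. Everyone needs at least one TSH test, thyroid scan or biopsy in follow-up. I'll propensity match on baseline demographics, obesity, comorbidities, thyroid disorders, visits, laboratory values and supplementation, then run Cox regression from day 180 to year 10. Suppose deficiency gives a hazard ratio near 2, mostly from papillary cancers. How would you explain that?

A records study counts thyroid cancers when somebody finds them. Small papillary cancers are common in adults, often stay silent for life, and are readily picked up by ultrasound. Their recorded incidence therefore depends heavily on how many necks are scanned, and screening can raise it severalfold.

Your deficient group comes from a programme that scans everyone annually, while your sufficient group will generally be scanned only for a lump, symptoms or an incidental finding. Requiring one thyroid investigation doesn't even this out, because a TSH test qualifies and cannot see a nodule. Matching on baseline visits doesn't equalise later imaging, and the 180-day lag leaves nine or so further screening rounds in the analysis.

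I would therefore explain a hazard ratio near 2, mostly papillary, as probably detection bias. The difference in scanning is enough to produce all of it with no effect of vitamin D. Because vitamin D category and source of care coincide completely, statistical adjustment cannot separate them.

Draw both groups from the same setting instead, ideally deficient and sufficient members of the metabolic programme on the same ultrasound schedule, or both from primary care. Then compare imaging rates, tumour size and stage. An excess confined to small, localised tumours in your original design would point to surveillance, whereas one that persists under equal scanning would be worth pursuing as a real association.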